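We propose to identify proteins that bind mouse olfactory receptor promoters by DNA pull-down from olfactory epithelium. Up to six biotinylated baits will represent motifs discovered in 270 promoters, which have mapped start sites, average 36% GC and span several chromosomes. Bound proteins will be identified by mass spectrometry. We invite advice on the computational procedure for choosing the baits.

The baits will be selected from a strongly biased population, and some worthwhile ones may share its bias. Scoring against a reference with that same tendency makes such candidates appear routine. Unless greatly enriched, they are eliminated in an exhaustive search before anyone can evaluate them.

Here, the customary local background would work against short AT-rich motifs. You could order no homeodomain bait, and so miss the corresponding proteins however well the pull-down performs.

Please specify two discovery runs, because a genome-wide promoter background can recover real homeodomain sites that a composition-matched one misses. Use the same 200-base upstream windows and settings, with one model from a few kilobases of local DNA and the other from all mouse promoters. Combine the candidates, and guard against compositional artifacts in a separate stage. That stage should test enrichment over 10,000 dinucleotide-preserving shuffles, positional excess over an equally long adjacent upstream window, and conservation relative to other promoter bases, with correction for the number of motifs. Allocate baits first to motifs supported by all three tests.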